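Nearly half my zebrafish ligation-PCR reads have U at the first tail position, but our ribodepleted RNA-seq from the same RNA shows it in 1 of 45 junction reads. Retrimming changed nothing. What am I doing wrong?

Possibly nothing. My best bet is method bias, since ligation-PCR amplicons can show far more U at the start of the tail than other methods do. The cause is uncertain, and retrimming can't remove a bias built into the library. Your 1 in 45 is too far from half to be sampling noise, provided it covers the same genes.

Align untrimmed reads from both methods to the genome, gene by gene, using the same boundary rule. Cleavage sites often vary by a few bases, and zebrafish strains often differ from the reference.

- If the T is genomic, move the boundary past the last templated base. Sanger sequence your fish's DNA if you suspect a variant.
- If it appears only in the amplicons, check whether a primer reaches the junction or the adapter supplies it in tailless reads. Correct the extraction or move the primer upstream.
- If it is untemplated and mainly on very short tails, ligation and PCR may be enriching real uridylated decay intermediates. Compare tails of similar length and reduce the cycles.
- If a few identical tails dominate, suspect PCR jackpotting. Use more input and an adapter with a unique molecular identifier.

Also confirm that position one is next to the UTR, since reversed coordinates would put terminal Us there. If it remains unexplained, repeat the ligation with a different adapter and a synthetic RNA with a plain poly(A) tail. Some of the U may be real, but unless a method without ligation-PCR confirms the excess, report both counts, say it may be technical and infer no mechanism.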